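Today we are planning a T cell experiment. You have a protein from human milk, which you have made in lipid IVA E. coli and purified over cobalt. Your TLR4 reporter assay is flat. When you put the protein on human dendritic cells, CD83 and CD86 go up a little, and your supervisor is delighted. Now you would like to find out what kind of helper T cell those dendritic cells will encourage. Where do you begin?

You begin back at the protein, because the T cells will reflect whatever matured those dendritic cells. Your flat assay speaks for one receptor. The bacteria also make lipoproteins that signal through TLR2, and these are the leading suspects when such preparations cause modest maturation. You could spend months studying the helper response to E. coli.

So here is the first thing to remember: keep the polymyxin B step. Why would an endotoxin resin help? Perhaps the contaminants cling to lipid IVA and are dragged out with it. We are unsure of the explanation, but the activity can fall a long way.

At the bench, you dialyze into 150 mM sodium chloride, phosphate-buffered to pH 7.4, and adjust to one milligram per milliliter. Save some as it is. Each remaining milligram gets 200 microliters of resin, prewashed twice with endotoxin-free PBS, and eight hours of constant mixing at room temperature. Those numbers have a narrow evidence base, so risk only a little protein until you know its stability and recovery. Afterward, take off the beads, filter to sterilize, find the new concentration and freeze small portions.

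Here is the second thing: judge the cleanup with cells rich in CD14. Use THP-1 NF-κB reporters equipped with additional TLR4, MD2 and CMV-independent readouts of viability, and make sure they carry added CD14. You may object that your usual reporters detect tiny amounts of synthetic lipopeptide. They can do that and still largely overlook this material, probably for want of CD14.

Put fifty thousand cells in a hundred microliters. Titrate saved and treated protein around your working dose, concentration for concentration, so that losses cannot fool you. Your controls are buffer, ultrapure LPS and a synthetic lipopeptide. Twenty-four hours later, read fluorescence in viable cells. Is your working dose still above buffer? Then use fresh resin or a mammalian host.

Now return to the dendritic cells. If maturation exceeds that from an identically handled empty-vector preparation, or recurs with mammalian protein, you can order your T cell reagents.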